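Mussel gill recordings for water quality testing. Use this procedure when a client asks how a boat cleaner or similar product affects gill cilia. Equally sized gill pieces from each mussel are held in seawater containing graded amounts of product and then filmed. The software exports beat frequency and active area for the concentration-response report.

1. Establish each filmed piece's survival with resazurin and histology before fitting. Active area cannot do this, because it shares frequency's pixel signal and both can persist in largely dead tissue.
2. Compute viability as 100 × (sample − blank)/(vehicle − blank) within each mussel and run, because baselines differ.
3. Report pieces below 50% with cell loss as cytotoxic, and exclude them from both curves, because their readings can conceal toxicity.
4. Verify that cutoff on pilot sections and lock it before client work, because it is unvalidated and borrowed from airway cultures.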